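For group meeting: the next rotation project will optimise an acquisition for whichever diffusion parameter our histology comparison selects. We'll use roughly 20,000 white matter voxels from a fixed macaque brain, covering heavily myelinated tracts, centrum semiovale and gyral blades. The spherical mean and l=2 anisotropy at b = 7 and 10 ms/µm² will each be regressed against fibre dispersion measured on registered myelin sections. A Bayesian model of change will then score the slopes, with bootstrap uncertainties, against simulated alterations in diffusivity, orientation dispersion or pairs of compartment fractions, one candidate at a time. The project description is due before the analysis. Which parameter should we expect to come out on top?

The obvious expectation is orientation dispersion, since that is what the sections measure. However, the model scores how the signal changes across voxels ranked by dispersion, which includes everything else that varies with it anatomically.

Registration error and the two-dimensional nature of histology would mostly weaken both slopes together, without favouring another candidate. Fixation lowers diffusivity, but these b values should still suppress much of the extra-axonal signal. The spherical mean will therefore depend strongly on the intra-axonal signal fraction.

A pure change in dispersion redistributes signal among directions, lowering the l=2 term while leaving the spherical mean unchanged. For dispersion to win cleanly, the spherical mean slopes must therefore be close to zero. That seems unlikely with this sampling. Moving from compact, heavily myelinated tracts into the centrum semiovale and gyral blades changes axon packing as well as coherence, and blades add partial volume with cortex. The spherical mean will probably fall as dispersion rises.

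With 20,000 voxels, even a modest slope will lie many bootstrap errors from zero. Because candidates compete singly, dispersion cannot borrow a small fraction change to explain it. A loss of axonal fraction, however, lowers both the spherical mean and the l=2 signal. It could win despite fitting imperfectly, even if dispersion causes most of the anisotropy change.

The likeliest winner is thus a pair of compartment fractions, with intra-axonal signal giving way to extra-axonal or another more isotropic signal. Confidence is moderate for a fraction change and lower for the partner compartment. The description should provisionally name axonal signal fraction, noting that its selection could reflect anatomical covariation. Before the acquisition is optimised, the regression should be repeated within tissue classes to see whether the ranking shifts towards dispersion.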